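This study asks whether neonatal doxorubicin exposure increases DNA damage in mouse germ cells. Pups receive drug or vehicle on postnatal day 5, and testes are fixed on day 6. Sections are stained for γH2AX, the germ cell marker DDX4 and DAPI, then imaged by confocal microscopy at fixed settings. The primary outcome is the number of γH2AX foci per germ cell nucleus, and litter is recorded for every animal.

Foci will be counted throughout the DAPI outline of each DDX4-positive cell.

Whole-nucleus scoring can be questioned in spermatids, where anti-γH2AX may cross-react with the adjoining acrosome. That possibility is unproven, findings in round spermatids vary among laboratories, and neither no-primary slides nor sex-body staining can detect it. Anyone scoring spermatids should therefore check with an acrosome marker and mask only where signals overlap, remembering that elongating cells also contain genuine γH2AX.

Our tissue is collected on day 6, when the germ cells are spermatogonia or their precursors and have no acrosomes. No acrosome stain or mask is needed.

An observer blinded to treatment will count foci through each stack, using one threshold calibrated on untreated and irradiated tissue of the same age. Counts will be averaged per pup, and treatments will be compared with the pup as the experimental unit and litter included in the model. We will report the difference with its confidence interval. Any increase will be checked with an independent γH2AX antibody and TUNEL.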